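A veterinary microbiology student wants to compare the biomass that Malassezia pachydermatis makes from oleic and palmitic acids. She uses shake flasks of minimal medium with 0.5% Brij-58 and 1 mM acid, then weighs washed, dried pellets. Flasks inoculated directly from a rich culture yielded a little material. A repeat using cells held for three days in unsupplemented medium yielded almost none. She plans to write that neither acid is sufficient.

A pellet gains mass when cells use either the supplied lipid or lipid that came with the inoculum. Growth on the supplied lipid also depends on the detergent carrying it.

**1. Do her weights show that the acids are insufficient?**

No. Although Brij-58 works for Saccharomyces fatty acid synthase mutants, starved M. pachydermatis and M. furfur do not grow in it with either acid. Using less does not help. Her first small pellets may reflect lipid carried over from the rich culture. Whether Brij inhibits cells or fails to deliver the acids is unknown.

**2. How should she repeat the experiment?**

The essential change is to use 1% Tergitol NP-40, a different product from Nonidet P-40.

She should suspend colonies from modified Dixon agar in water without Tween, which itself feeds the cells. Next, she should shake about 5 million cells per ml for three days at 33°C in minimal medium lacking lipid and detergent. Roughly three quarters should survive.

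Meanwhile, she should warm each acid at 10 mM in 10% Tergitol until dissolved, then filter it, rewarming the palmitic stock before use. Each flask receives 40 ml minimal medium, 5 ml stock and 5 ml starved cells. After shaking for 72 hours at 33°C, she can wash, dry and weigh the pellets. Palmitic acid can aggregate, so she should inspect samples microscopically and subtract the mass recovered from matching cell-free flasks.

**3. What would make the new weights trustworthy?**

Tergitol alone should give no gain, while both acids should support comparable growth. Starved cells returned to Dixon medium should resume growing in about a day. If they recover but palmitic acid fails, the carrier remains the first suspect. The evidence covers one strain per species and is thinner for Brij failure in M. pachydermatis, so she should first test both carriers with and without palmitic acid.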